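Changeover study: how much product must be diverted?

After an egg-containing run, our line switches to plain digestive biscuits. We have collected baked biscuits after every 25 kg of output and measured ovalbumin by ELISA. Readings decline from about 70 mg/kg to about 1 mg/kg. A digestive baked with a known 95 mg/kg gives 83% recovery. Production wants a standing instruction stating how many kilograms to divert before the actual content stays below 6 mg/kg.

Set the diversion point using references baked at levels around 6 mg/kg. Recovery can fall by about half between the start of this series and its tail. Applying 83% throughout would then exaggerate how quickly the line clears and end diversion too early, however smooth the curve looks. Evidence for that decline is limited to one kit and recipe, so we will measure it here.

1. We will add diluted egg premix to dough to give 0, 3, 6, 12 and 30 mg/kg, calculated as ovalbumin added divided by baked mass.
2. Each level, and the existing reference, will be extracted in triplicate alongside the line samples.
3. Each reading y will be converted as c1 + (y − y1)(c2 − c1)/(y2 − y1), using the bracketing reference readings y1 and y2 and true contents c1 and c2. We will not extrapolate below 3 mg/kg.
4. Converted content will be plotted against cumulative output.

Diversion will end at the first point from which all samples read below an independently prepared 6 mg/kg reference by more than the measurement uncertainty.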